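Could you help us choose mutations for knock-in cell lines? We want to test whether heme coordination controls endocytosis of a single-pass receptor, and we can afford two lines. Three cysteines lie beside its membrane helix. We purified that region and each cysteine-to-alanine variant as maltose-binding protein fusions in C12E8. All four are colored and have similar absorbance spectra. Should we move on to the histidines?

First repurify the wild type in Triton X-100, alongside your current preparation and from the same membranes. Use fresh Triton at 1% for extraction and 0.1% in every later buffer. Detergent can displace a cysteine from heme that remains bound, so your wild type may already have lost the bond your mutations were meant to break. Matching spectra in C12E8 alone cannot clear those cysteines.

Next, scan both preparations against their own elution buffers. Paired maxima around 370 and 450 nm point to two thiolates, whereas a single maximum at 370–385 nm fits one thiolate or free hemin.

If either detergent preserves the pair, prepare all four proteins in it together. Shortlist the substitutions that collapse the pair, even if the protein keeps its color. Verify binding by gel filtration and thiolate ligation by electron paramagnetic resonance before ordering the lines. If the variants match wild type in both detergents, testing other residues becomes more reasonable.

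Support for starting with Triton is limited, so report both conditions. Neither establishes what coordinates heme inside your cells.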